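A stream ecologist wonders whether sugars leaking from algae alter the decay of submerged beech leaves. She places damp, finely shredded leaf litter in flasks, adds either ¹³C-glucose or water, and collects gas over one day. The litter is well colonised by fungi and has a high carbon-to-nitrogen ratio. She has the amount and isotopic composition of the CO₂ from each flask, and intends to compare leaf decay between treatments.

**1. The litter is nitrogen-poor, and glucose supplies no nitrogen. Why does that matter?**

The fungi may burn the sugar for energy while digesting leaves to obtain nitrogen. Leaf-derived CO₂ can then drop even as breakdown accelerates.

**2. What should she add to the experiment?**

She needs gross nitrogen mineralisation, because uptake conceals production in net ammonium measurements. Alongside new gas flasks, she should mix a trace of ¹⁵NH₄Cl into identically treated litter and extract separate flasks with KCl immediately and after 4 and 24 hours. Newly released ammonium dilutes the label. From ammonium-N per mass, M, and its ¹⁵N atom% excess, E, the rate over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). The supporting evidence is narrow and from soil, so she should first check that her litter retains measurable ammonium.

**3. How should she read the two fluxes?**

She subtracts the water control from each. Matching directions strengthen a conclusion about decay. If leaf respiration declines while mineralisation climbs, she reports decoupling. Faster decay is then plausible but unproven, since fungi might simply favour nitrogen-rich compounds.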